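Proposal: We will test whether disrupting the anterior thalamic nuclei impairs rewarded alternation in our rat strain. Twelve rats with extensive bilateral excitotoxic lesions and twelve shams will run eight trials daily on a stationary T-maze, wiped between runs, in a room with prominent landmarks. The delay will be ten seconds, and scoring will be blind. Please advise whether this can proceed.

Review: The design removes one contributor to a task that has several solutions, and records only accuracy. That can conceal a defect whenever what remains is enough to sustain the score. Bacteria lacking a major protease regulator can still digest hide powder normally, possibly through other enzymes. Likewise, rats under partial chemogenetic silencing can alternate well, probably by recognizing the physical arms, which is why such experiments should include trials with the maze rotated between sample and choice.

These rats, however, will have extensive permanent lesions, which usually impair alternation even on a stationary maze. The remaining cues don't ordinarily restore performance, so rotation is unnecessary for detecting the effect. Proceed with the standard task as written, keep handling and delay equal between groups, and compare their percentages of correct choices.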